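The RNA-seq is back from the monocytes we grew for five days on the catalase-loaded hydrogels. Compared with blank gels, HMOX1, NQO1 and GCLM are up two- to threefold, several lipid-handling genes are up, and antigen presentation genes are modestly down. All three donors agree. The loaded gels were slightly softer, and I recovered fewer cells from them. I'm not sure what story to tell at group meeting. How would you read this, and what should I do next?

I'd present this as an NRF2-type stress response to the loaded gels, with the cause still open. HMOX1, NQO1 and GCLM rising together suggests oxidative or electrophilic stress, the opposite of simple antioxidant protection. The lipid and antigen presentation changes could reflect that response or shifted differentiation.

My first guess is that sustained peroxide removal has led the cells to make more oxidants themselves. During dendritic cell differentiation, soluble catalase can raise the intracellular oxidant signal, increase LDL uptake and impair maturation, though this may not carry over to your gels. Close behind is uptake of leached or degraded catalase, whose haem could induce these genes. Endotoxin is also worth excluding. Slight softness is a weaker explanation, but lower recovery means you may have sequenced a different subset.

Before the meeting, plot each donor separately and check iron-handling genes (FTH1, FTL, SLC40A1) and inflammatory genes (IL1B, CXCL8) for hints of haem or endotoxin exposure. Test gel supernatant for leakage and endotoxin, and see whether five-day-old gels still bubble in peroxide.

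Next, compare active catalase gels, inactivated catalase gels, stiffness-matched blanks and blanks with soluble catalase. Use qPCR for those three genes and flow cytometry for HLA-DR and lipid oxidation with C11-BODIPY. Measure both medium peroxide (Amplex UltraRed) and intracellular oxidants (CellROX), since they can move in opposite directions. Dependence on active enzyme supports peroxide removal, a response to inactive enzyme implicates the preparation, and a response to softer blanks implicates mechanics. If CellROX rises, test whether an intracellular antioxidant such as MitoQ reverses the expression changes. Image live and dead cells before and after harvest, and lyse directly on the gels for RNA to avoid recovery bias.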